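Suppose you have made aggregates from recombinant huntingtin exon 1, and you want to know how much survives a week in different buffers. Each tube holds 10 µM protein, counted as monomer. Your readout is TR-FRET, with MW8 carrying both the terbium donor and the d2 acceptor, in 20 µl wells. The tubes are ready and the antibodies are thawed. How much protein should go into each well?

Many of you will say 10 nM, to stay clear of antigen excess. That plate would probably look blank. This assay only starts to see aggregates at roughly 40 nM, and it spans about two log units. The likely reason is that two antibodies must bind close together, while all the unbound label stays in the well. You may have seen picomolar sensitivity quoted for MW8, but that belongs to washed electrochemiluminescence.

So aim for 500 nM final. Resuspend the stock, dilute it tenfold in buffer with albumin and Tween-20, and combine 10 µl with 10 µl of antibody mix. Scale the antibodies to the well: 1 ng donor and 10 ng acceptor per 6 µl becomes 3.3 ng and 33 ng. Wait an hour at room temperature, then read at 665 and 615 nm.

That 40 nM figure rests on limited evidence, so first titrate twofold from a few micromolar to about 20 nM, and settle high in the proportional region. Suspect antigen excess if diluting makes the signal rise.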